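Dear colleague,

People who stain T cells tend to take a dimmer signal to mean less protein. With the receptor TIM-3, they can have the trend backwards. Cells late in culture contain more of it, but much is held internally, and antibodies cannot cross an intact membrane.

Those who study fungal walls by magnetic resonance have a related trouble. Their signal enhancer can achieve nothing until it is ground into the sample, probably because the wall is too tightly built. In both fields, bathing a specimen in reagent can leave the important part untouched. This brings me to your proposal.

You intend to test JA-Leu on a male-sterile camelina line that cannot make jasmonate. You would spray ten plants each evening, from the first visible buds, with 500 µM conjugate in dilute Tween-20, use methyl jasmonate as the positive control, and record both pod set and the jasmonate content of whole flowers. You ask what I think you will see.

Your anthers are hidden like that internal receptor, with the bud's outer organs between them and the droplets. I suspect you will find plenty of compound and few pods, and be tempted to declare JA-Leu inactive. I can't be sure for camelina. But in Arabidopsis, where methyl jasmonate is dependable, free jasmonic acid rarely rescues and sprayed JA-Ile, the genuine hormone, essentially fails, probably through poor access. Flowers can even contain normal hormone levels and remain sterile, so your extracts won't establish delivery.

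Please begin with six plants each on vehicle, 500 µM JA-Ile and, housed elsewhere, 440 µM methyl jasmonate, daily for two weeks. If only the last works, you need something gentler than a mortar, so try pipetting into buds, though that is unproven. Trust no JA-Leu negative until JA-Ile gives pods by the very same method.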